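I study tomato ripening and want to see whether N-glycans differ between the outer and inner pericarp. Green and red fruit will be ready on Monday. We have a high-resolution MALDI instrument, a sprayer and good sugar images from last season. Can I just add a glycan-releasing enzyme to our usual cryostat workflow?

I would switch to formalin-fixed, paraffin-embedded pericarp. Frozen plant sections that image sugars well can give no N-glycans, possibly because unfixed glycoproteins wash out.

On Monday, put small pieces into 10% formalin for 24 hours, then rinse, dehydrate, clear and embed them. Freeze separate pieces for sugars, which this processing extracts. Place 7 µm sections of both ripening stages on one indium tin oxide slide, then bake, dewax and rehydrate.

After 30 minutes of steaming in citraconic buffer near pH 3, move the slide straight to a desiccator. A water exchange would remove the acidity that PNGase H+ needs. Spray that enzyme at about 100 U/mL, keep the slide humid at 37°C for two hours, apply CHCA and image in positive mode.

This advice rests on limited nodule work, and other labs report mixed outcomes, so test one pericarp section first. You want xylosylated and core-fucosylated glycans on the tissue and none in its cracks. A blank image should send you back to fixation, retrieval and pH.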